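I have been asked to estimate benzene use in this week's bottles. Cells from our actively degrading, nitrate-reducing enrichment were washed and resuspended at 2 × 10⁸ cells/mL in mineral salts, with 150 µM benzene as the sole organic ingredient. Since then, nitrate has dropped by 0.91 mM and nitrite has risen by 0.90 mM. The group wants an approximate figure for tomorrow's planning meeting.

Before I divide, I should ask whether anything else could have produced this nitrite. That becomes a problem when a mixed culture is heavily diluted into medium with organic additives such as vitamins. Other community members can then grow and reduce plenty of nitrate before the benzene degraders get going.

These bottles hold a dense, washed, already active suspension with benzene as its only organic substrate. There are no additives to use first, and the degraders do not need to grow back. Nitrite also matches nitrate loss, so very little is being reduced further. The ordinary conversion applies.

Complete oxidation gives 30 electrons per benzene, and forming each nitrite takes two, so the theoretical yield is 15 nitrite per benzene. Dividing 900 µM by 15 gives 60 µM. Using about 10 to allow for biomass gives 90 µM.

I will tell the group that roughly 60–90 µM has been consumed, or 40–60% of the addition, and label the figure as an estimate from nitrite. That is precise enough for planning.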